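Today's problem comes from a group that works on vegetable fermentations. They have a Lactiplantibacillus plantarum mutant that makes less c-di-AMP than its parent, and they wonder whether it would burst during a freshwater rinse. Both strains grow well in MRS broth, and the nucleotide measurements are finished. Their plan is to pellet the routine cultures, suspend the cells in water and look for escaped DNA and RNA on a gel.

Before they pellet anything, they should compare growth media. In Lactococcus lactis, cells short of c-di-AMP can withstand water after growth in rich or salted broth, yet burst after growth in unsalted glucose-yeast extract, called GY. Growth probably sets the internal pressure they bring to the shock. A blank lane from MRS alone would therefore settle very little.

Keep MRS for starters. Dilute each strain 1:100 into MRS, into GY, and into GY with 0.2 M NaCl as a rescue control. A liter of GY contains 13.3 g each of glucose and yeast extract, plus 10 mL of 0.1 M K2HPO4.

At OD600 0.5, pellet 1.5 mL. Wash in 0.1 M potassium phosphate, pH 6.5, with 10 mM MgSO4, then in that buffer diluted tenfold. Suspend in 100 µL of water, spin within a minute, and load 20 µL of supernatant.

Look for mutant bands that outshine the parent's and fade with salted growth. The lactococcal evidence is only qualitative and may not transfer, so let this pilot choose your assay broth.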